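A microbiologist who adds a second antibiotic gene cluster to Streptomyces naturally assumes that any extra yield comes from the extra copy. Yet one copy, relocated to the same site, can yield as much, possibly because the site favours expression. Agreement among many clones cannot distinguish these explanations.

In general, when an intervention changes several things together, replication repeats them all.

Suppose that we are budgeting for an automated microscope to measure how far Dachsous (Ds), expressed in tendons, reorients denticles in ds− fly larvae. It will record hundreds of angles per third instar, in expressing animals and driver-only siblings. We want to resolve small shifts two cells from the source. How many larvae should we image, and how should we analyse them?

As with the bacteria, the groups differ by an entire construct, and greater precision will sharpen its side effects along with its intended one. Signalling through the partner protein Fat is the favoured explanation, as copy number was, while the other consequences of expression go untested, as location did. A large sample could thus establish a two-cell range very confidently and wrongly. The remedy differs in one respect: here we leave the construct alone and disable the host's ability to respond.

Distant rows shift weakly even in larvae without Fat, for reasons still unknown. Budget therefore for four genotypes, adding ft− larvae with the same driver and construct, and ft− larvae with the driver alone. Begin with at least five of each, treating the larva as the replicate. For every row, subtract the change within ft− from the change within ds−. Use the variation among larvae to set the final sample size for that difference, and extend the range only where its confidence interval supports a shift toward the source and the intervening cells respond.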